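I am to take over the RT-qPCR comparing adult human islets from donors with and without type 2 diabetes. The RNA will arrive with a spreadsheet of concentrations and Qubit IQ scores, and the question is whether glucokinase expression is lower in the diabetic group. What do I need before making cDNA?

I need to know whether those scores can expose damaged RNA. In newborn pig islets, IQ can pass severely degraded extracts, which on thin evidence also amplify poorly. That isn't established for human islets, but here it could mimic reduced glucokinase. I'll compare IQ, Bioanalyzer integrity number and raw reference-gene Ct at equal input, making sure to include degraded extracts, since intact ones can't test detection. Unless IQ flags every bad one, I'll select samples by electrophoresis and require good, similar integrity in both donor groups.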